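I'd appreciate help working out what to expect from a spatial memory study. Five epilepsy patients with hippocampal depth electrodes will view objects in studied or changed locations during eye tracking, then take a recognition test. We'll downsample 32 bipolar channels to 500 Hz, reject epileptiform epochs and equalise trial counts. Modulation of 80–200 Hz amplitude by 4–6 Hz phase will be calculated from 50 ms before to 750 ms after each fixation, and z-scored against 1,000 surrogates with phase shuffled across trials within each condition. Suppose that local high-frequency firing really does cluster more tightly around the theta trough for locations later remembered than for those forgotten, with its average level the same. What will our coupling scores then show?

I start from what coupling measures need: many theta cycles, a reasonably well-defined phase, and surrogates that break the relationship being tested. Long recordings of rodent theta supply these readily, whereas here I have intermittent human theta in 800 ms pieces, each holding about four cycles. That would be poor for single-fixation estimates, particularly because swapping in another trial's theta can merely rotate the preferred phase and leave coupling strength intact. Pooling phase and amplitude across fixations solves this, since those rotations then cancel. Equal trial counts keep the sampling bias comparable.

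I next wonder whether fixations reset theta so consistently that shuffled trials still line up, putting real coupling into the null distribution. To erase the effect, theta would need to follow nearly the same course on most trials. With a rough phase consistency of 0.1–0.3, the modulation surviving a shuffle scales approximately with its square, or about 1–9%. Further eye movements and frequency drift also loosen alignment through the window, so I expect little loss.

Sharp theta waves could contribute harmonics that look like coupled fast activity. However, reaching 80–200 Hz from 5 Hz requires roughly the sixteenth harmonic and above, which takes very sharp transients rather than ordinary asymmetry. Rejecting epileptiform epochs removes the likeliest source. Stronger theta could also improve phase estimates in one condition, so I would compare theta power and shape, but nothing here suggests a difference large enough to cancel or reverse the real change you have stipulated.

I therefore expect higher coupling z-scores for later-remembered than for forgotten locations, with high-frequency amplitude concentrated near the theta trough. Equal average activity does not hide this, because the index measures how amplitude is distributed across phase. I would pool fixations within each channel and condition, filter before cutting the short windows, and read preferred phase separately, remembering that bipolar polarity can make a trough appear as a peak.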